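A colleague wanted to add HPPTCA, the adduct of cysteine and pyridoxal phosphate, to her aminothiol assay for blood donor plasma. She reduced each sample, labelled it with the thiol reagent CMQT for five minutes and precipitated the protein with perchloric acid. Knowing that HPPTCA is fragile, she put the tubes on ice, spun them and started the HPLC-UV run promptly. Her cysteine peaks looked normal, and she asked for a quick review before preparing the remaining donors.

Leave every acidified sample and calibrator at room temperature for five hours before centrifuging and injecting. During that time, do not chill the tubes, neutralize them or remove the excess CMQT.

Her five-minute incubation is enough for free thiols, but the sulfur of HPPTCA is held in a ring. Leftover CMQT labels it slowly, and only after acidification, probably because acid opens that ring. A prompt injection therefore misses much or all of it. The peak grows for about five hours and then remains steady for at least 48, since the derivative is stable even though the parent compound is fragile. Normal cysteine peaks offer no reassurance, because they barely change over the same period.

Her concern about decay does apply to the unlabelled stock, which belongs in the dark at 4 °C for no more than four hours.

These timings come from a single laboratory. Before using more donor plasma, she should inject one preparation hourly and again the next day, then schedule all injections after its peak has levelled off.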